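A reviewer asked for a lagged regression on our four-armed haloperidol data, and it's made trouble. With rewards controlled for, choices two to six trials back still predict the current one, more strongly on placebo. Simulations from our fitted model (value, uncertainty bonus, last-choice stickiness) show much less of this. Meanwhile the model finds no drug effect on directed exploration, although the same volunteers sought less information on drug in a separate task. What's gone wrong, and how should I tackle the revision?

Your model probably has too short a memory for choices, and the uncertainty bonus is absorbing the remainder. Recently chosen arms are also the least uncertain, so perseveration beyond one trial drags the estimated bonus down. If that happens more on placebo, it could cancel a real reduction under haloperidol, which would reconcile your two tasks. The misfit is clear, but the masking still needs testing.

The next possibility is misspecified learning, since past choices can stand in for values that your reward regressors miss. Stable arm preferences could also contribute. Extend the regression to about ten lags, with arm-specific reward histories and participant-specific arm intercepts. Perseveration should leave a decaying curve, whereas the other two should shrink with these controls.

Then replace stickiness with a choice trace that starts each session at zero and moves towards one for the chosen arm and zero for the others at a fitted rate. A rate of one gives your original model. Fit hierarchically, with within-person drug effects on trace weight, trace rate (on a logit scale), bonus and value sensitivity. Haloperidol could shorten the memory for choices as well as weaken its pull, and a shared rate could push that change into the bonus. As a rival, fit a model with last-choice stickiness and both fast and slow reward learning. Run the reviewer's regression on simulations from each, and require the winner to reproduce both the lag curve and its drug difference.

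As a secondary check, base the bonus on the number of distinct other arms sampled since each was last chosen (0 to 3), which can fit as well as Kalman uncertainty. Cross-validate both bonuses with and without the trace in each condition, and report the drug effect under all four.

The most useful test is to simulate from the trace model with and without a drug effect on the bonus, including cases where only trace weight or rate changes, then fit both old and new models. That shows whether the original would have hidden an effect, and whether the new one recovers it without inventing one. If trace and bonus aren't separable, lead with the regression and say this task can't settle the question. If they are and a precise null remains, report that the tasks disagree, which is common among exploration measures.

Tell the reviewer that their analysis exposed a misfit, show both models, and label the new one post hoc. Write down your selection criteria before looking at its drug effect, because you now know which answer you'd like.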